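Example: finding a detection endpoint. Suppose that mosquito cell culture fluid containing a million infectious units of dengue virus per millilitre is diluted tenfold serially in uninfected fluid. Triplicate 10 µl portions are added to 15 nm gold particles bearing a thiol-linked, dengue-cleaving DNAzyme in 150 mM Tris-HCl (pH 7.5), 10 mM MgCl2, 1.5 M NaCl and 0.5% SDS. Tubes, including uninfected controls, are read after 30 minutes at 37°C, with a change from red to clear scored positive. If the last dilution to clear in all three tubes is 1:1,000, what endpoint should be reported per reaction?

The colour change reports aggregation. SDS releases the viral RNA, the DNAzyme binds and cleaves it in the presence of magnesium, and the particles aggregate in the high salt, so that the red colour is lost.

Could the SDS clear the tubes without any virus? It is anionic, like the DNA coating, and tends to keep such particles dispersed. More decisively, every tube contains the same 0.5% SDS, and dilution in uninfected fluid keeps the background constant. If the detergent were responsible, clearing would continue through the whole series and include the uninfected controls. Here, consistent clearing stops beyond 1:1,000, so it follows the amount of virus, and the detergent does not explain it.

The endpoint is the greatest dilution at which all three replicates are positive. Diluting a stock of 1,000,000 infectious units per millilitre by 1,000 leaves 1,000 units per millilitre. Each reaction receives 10 µl, or 0.01 ml, and therefore contains 1,000 × 0.01 = 10 infectious units. The next dilution supplies one unit per reaction and does not clear all three tubes. The figure is expressed in infectious units because that is how the stock was titred, and each unit corresponds to many RNA copies.

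The endpoint to report is **10 infectious units per reaction**, equivalent to 1,000 infectious units per millilitre of sample.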